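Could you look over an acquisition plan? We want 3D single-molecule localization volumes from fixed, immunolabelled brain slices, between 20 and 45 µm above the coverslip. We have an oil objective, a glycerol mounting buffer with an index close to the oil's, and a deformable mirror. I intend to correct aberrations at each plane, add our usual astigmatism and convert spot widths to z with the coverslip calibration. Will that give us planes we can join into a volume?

Your usual astigmatism will lose z encoding deep in those slices, despite the mirror and the close index match. Spots become less elliptical, and neighbouring planes will not stitch. Recalibrating there removes bias but cannot restore sensitivity.

Keep the adaptive correction and add more astigmatism as you go deeper. For each depth, simulate the point spread function for your own optics and buffer at several amplitudes. Plot x width minus y width against z, and pick the amplitude that reproduces your near-coverslip curve. Load those values on top of the correction, then acquire and merge the planes.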